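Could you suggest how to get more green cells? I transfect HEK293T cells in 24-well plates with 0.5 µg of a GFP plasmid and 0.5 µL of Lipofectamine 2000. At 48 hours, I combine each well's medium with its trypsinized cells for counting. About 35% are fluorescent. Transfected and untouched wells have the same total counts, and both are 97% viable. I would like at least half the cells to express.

Start with an ordinary delivery optimization. When lipofection triggers apoptosis, adding a pan-caspase inhibitor beforehand and leaving it in can improve survival and expression. However, your counts include floating cells, and both number and viability match the untouched wells, so there is no loss to prevent.

Keep the DNA at 0.5 µg and try 0.5, 1, 1.5 and 2 µL of reagent in triplicate. Check plasmid purity and use actively growing cultures. Choose the ratio giving the most living green cells, watching viability as the lipid increases.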